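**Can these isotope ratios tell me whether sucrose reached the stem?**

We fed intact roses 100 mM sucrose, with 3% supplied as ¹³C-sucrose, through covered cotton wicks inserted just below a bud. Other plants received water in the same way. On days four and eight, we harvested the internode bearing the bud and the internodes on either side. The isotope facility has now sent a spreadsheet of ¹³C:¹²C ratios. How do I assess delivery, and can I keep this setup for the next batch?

Ratios like these arise when labeled carbon enters tissue and mixes with the carbon already there. Plant carbon naturally contains about 1% ¹³C, so imported label raises the ratio above that of your water-fed plants.

The feeding route would be a concern with sugar at 300 mM or more, which can crystallize even along a covered wick and calls for feeding through a cut leaf rachis. Your solution is 100 mM, comfortably within the working range for wicks of up to 200 mM. Keep your setup and analyze the data normally.

1. Confirm that the spreadsheet gives raw ratios, which should be near 0.011 for the water-fed plants.
2. Convert each ratio R using δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Negative baseline values are normal, because plants contain proportionally less ¹³C than the reference standard.
3. Average the water-fed values separately for each internode position and harvest day. Subtract the matching average from each labeled sample to obtain its enrichment.
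4. Summarize enrichment and its uncertainty across plants. Three internodes from one plant are not three independent replicates.
5. Look first at the internode bearing the bud. Enrichment clearly beyond baseline variation shows that supplied carbon reached it. The neighboring internodes show spread along the stem, and the two dates show whether label was accumulating.

Limit your conclusion to stem delivery through day eight. To demonstrate import into buds, you must analyze the buds themselves, and a longer run needs its own later check of uptake.

For the next batch, again thread the cotton through a 0.5 mm hole about 5 mm below the node, cover it, and inspect it when refilling. If you also intend to measure outgrowth, add wick-fed mannitol at matching osmolarity. Rose does not metabolize it, so it controls for osmotic effects.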